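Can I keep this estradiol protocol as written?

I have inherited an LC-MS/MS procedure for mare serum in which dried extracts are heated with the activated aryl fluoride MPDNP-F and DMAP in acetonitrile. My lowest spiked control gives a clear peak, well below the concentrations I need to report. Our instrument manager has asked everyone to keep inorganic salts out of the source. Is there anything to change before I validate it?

Keep DMAP and validate as planned. It becomes a poor choice when estradiol is derivatized with a sulfonyl chloride, where you would expect to lose about a third of the product with dansyl chloride and over half with pyridine-3-sulfonyl chloride. For those reagents, quinuclidine in acetonitrile is the first choice for matching carbonate buffer without inorganic salts. Your reagent is MPDNP-F, whose reaction with estradiol DMAP does promote, and your mixture already meets the manager's rule. Go ahead with the usual checks of accuracy, precision and quantification limit in serum.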